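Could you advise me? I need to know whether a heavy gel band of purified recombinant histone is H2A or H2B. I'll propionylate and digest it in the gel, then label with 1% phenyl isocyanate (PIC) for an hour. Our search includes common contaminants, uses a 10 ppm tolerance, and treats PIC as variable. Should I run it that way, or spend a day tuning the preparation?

Keratin is the usual fear with excised bands, but your contaminant entries will account for it.

More relevant is that you're applying solution conditions to material with a different history, which can leave a reaction unfinished. Gel-extracted peptides do label incompletely this way, perhaps because gel residue consumes PIC. To find rare marks, you would use 3 µl of fresh 5% PIC per 10 µl for 90 minutes at 37 °C, without trusting time alone.

Yet split signal does its harm when peaks are faint or must be quantified. You want only the identity of an abundant protein, and your search recognizes both forms. An H2A peptide identifies H2A with or without its label. Go ahead with 1% for an hour.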